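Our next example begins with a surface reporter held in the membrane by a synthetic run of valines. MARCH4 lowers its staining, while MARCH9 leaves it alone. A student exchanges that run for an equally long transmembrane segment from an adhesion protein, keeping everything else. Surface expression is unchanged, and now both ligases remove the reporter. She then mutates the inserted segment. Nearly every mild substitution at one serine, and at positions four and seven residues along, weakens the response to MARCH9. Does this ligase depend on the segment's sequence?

A hasty dismissal of these mutants as artifacts would throw away a sound conclusion. There is a setting in which you should doubt them: when point mutations are the only evidence that a helix matters. A ligase may accept a completely plain helix and still be obstructed by particular substitutions, even conservative ones.

But remember what she started with. Her original reporter already had a plain helix, with the same length and flanks. It reached the surface and responded to another ligase, yet MARCH9 ignored it. Susceptibility arrived with the natural sequence, so that sequence supplies something this ligase needs.

She can therefore read her scan in the ordinary way. She compares each mutant with its own ligase-free control, ranks the positions by loss of downregulation, and plots them on a helical wheel. The serine and its two partners fall on one face, which she reports as the likely recognition surface in this reporter. Whether that face physically touches MARCH9 is a separate question, which surface staining cannot answer.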